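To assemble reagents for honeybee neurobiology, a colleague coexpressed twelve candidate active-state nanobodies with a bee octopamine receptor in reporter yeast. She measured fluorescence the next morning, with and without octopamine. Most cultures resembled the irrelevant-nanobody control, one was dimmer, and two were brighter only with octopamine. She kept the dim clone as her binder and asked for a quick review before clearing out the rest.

Keep the two bright clones as well. A nanobody in the G protein pocket can still increase output, apparently by escorting enough extra receptor to the yeast surface to outweigh the blockade. Agonist responses can double or rise more than tenfold while resting signal stays put, although other pairs show inhibition. Support comes from one human receptor, so check this insect receptor directly. Retransform all three clones, repeat both octopamine conditions, and measure surface receptor against the control. Then use an unrelated receptor and an agonist-affinity shift to decide which are specific active-state binders.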